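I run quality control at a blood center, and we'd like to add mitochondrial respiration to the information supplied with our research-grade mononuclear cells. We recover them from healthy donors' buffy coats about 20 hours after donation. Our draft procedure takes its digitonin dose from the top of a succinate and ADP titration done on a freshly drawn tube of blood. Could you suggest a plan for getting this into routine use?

Reset the dose using complete assays, choosing the one where uncoupled capacity (E) matches ADP-stimulated capacity (P) and both stay high. Your titration is biphasic in these cells, and its top marks enough detergent to depress E, so good products could look defective.

Calibrate on your actual 20-hour material, because storage makes cells more sensitive to digitonin. Keep that delay consistent and finish within 24 hours of donation.

Put at least 10 million cells in each 2 mL chamber, and assign each chamber one dose between 2 and 6 µg per million. Allow about 15 minutes with digitonin, pyruvate and malate. ADP, glutamate and succinate then give P, and small FCCP steps give E. Leave out oligomycin. Finish with rotenone and antimycin A to obtain the background to subtract.

When P trails E, suspect unopened cells. When E trails P, exclude FCCP overshoot and then reduce digitonin. When both sink relative to lower doses, reduce it regardless of their ratio.

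The supporting evidence is narrow, so confirm your choice across several buffy coats and with each detergent lot. In routine use, flag either rate falling below 80% of the other, and document exclusions.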